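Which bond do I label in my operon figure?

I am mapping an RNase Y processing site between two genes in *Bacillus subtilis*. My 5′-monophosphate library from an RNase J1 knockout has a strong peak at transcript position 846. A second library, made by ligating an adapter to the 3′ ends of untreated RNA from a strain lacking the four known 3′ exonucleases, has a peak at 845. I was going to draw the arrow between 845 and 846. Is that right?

**Best answer**

Yes, put it between 845 and 846.

Peaks in a J1 knockout can mislead when the cut creates a 5′-hydroxyl, as EndoA and the glmS ribozyme do. Such ends enter a monophosphate library after an unknown activity has removed two nucleotides, so the signal sits 2 nt past the real start. The upstream partner also carries a 3′ or cyclic phosphate and needs dephosphorylation before it will ligate.

Your two ends ligated directly and occupy consecutive positions, so no nucleotides are missing between them. That is just what an untrimmed RNase Y cut should look like, since the enzyme leaves a 3′-hydroxyl and a 5′-monophosphate.

Label 846 as +1, the first nucleotide of the downstream product, and 845 as the last nucleotide of the upstream product. Plot both tracks on the same axis so that readers can see them meet, and name the strain used for each in the legend. The coordinates need no correction, and you do not need another library to place the arrow.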